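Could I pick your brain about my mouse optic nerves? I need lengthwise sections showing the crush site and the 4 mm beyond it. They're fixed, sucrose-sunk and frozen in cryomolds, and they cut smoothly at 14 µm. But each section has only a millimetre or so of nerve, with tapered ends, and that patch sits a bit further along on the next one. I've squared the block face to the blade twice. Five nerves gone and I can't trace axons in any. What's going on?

Your nerves are almost certainly tilted relative to the cutting plane. A short, tapered patch that moves along in successive sections is the classic sign. The nerve is only about 0.3 mm thick, so a few degrees takes you out of it, and squaring the block face doesn't help if the nerve isn't parallel to that face. Curvature can contribute too: a tilted nerve gives one travelling patch, while a bowed one gives patches that split or merge.

Nerves can freeze askew even on the mold floor, so re-embed them on a surface the blade has already cut. Practise on an uninjured nerve first.

1. Freeze plain OCT on the chuck and section it flat. Lock the head angle and mark the chuck's rotation.
2. Recover the nerve, keeping it cold. Remove the old OCT, since remnants underneath restore the tilt.
3. Lay its whole length on the bed, softening it just enough to settle if bowed.
4. Cover with a little chilled OCT and freeze immediately, without melting the bed.
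5. Retract the head, reseat the chuck at its mark and let the temperature equilibrate.

Collect every section from first contact, as you'll only get about 20. Both ends should appear within a few sections of each other. For partly cut blocks, try tilting the chuck to bring the still-buried end toward the blade.

Fix new nerves lying straight on a strip of filter paper, without stretching, and remove the globe and excess tissue so nothing props up one end. After sucrose, blot each nerve and lay it directly on the bed.

Axons weave between sections even when aligned, so for tracing individual ones, clear and image whole nerves.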